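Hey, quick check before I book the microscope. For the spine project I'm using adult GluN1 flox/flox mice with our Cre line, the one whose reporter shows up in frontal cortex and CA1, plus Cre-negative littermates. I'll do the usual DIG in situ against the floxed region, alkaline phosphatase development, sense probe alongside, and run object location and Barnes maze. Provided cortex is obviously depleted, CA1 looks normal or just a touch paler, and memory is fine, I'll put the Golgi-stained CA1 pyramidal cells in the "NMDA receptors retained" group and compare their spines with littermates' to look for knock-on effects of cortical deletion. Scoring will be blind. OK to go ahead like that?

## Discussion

The comparison depends on those CA1 cells really retaining their receptors, yet the reporter says Cre has been active in CA1. Reporters can recombine more easily than a target allele, so GluN1 might be spared there. I need to ask whether the proposed checks would reveal it if it weren't.

The probe targets the floxed region, so a leftover truncated transcript shouldn't mislead me, and the sense probe covers much of the background concern. But alkaline phosphatase development saturates, GluN1 message is abundant, and CA1 somata are tightly stacked. If a substantial minority of cells had lost both alleles, their positive neighbours above and below could still produce a dark, continuous band. The same loss would be much easier to see among the more widely spaced cortical neurons. So obvious cortical depletion with normal or slightly pale CA1 is also what I'd expect from mosaic deletion in CA1.

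Would good memory exclude that? I don't think so, because the remaining cells could well support object location and Barnes maze performance. Golgi staining then samples a few neurons without revealing their genotype. Since losing NMDA receptors can alter a cell's own spines, a direct effect could be mistaken for a consequence of cortical deletion, and blind scoring wouldn't fix that.

I can't tell how many cells are affected, but I think the risk is substantial, so I wouldn't assign the "retained" label on this evidence. Before booking the spine imaging, run single-molecule fluorescent in situ against the floxed region with a nuclear stain, and count negative CA1 pyramidal cells against littermates at the experimental age. If essentially all retain normal signal, go ahead with Golgi. If deletion is mosaic, switch to dye-filled cells with confirmed NMDA currents, and interpret any difference as potentially arising from deleted CA1 neighbours as well as from cortex.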